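Dear student,

Dried blood cards are meant to preserve a sample until someone can measure it. But the metabolite NAD+ falls on the cards, and can climb in frozen water extracts, probably through surviving enzymes. The reading partly records the wait, as it can in any sample whose chemistry hasn't been stopped.

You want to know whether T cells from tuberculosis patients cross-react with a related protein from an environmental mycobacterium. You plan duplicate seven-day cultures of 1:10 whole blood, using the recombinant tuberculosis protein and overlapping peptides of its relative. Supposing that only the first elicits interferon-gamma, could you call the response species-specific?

Your comparison also includes a long spell in which enzymes can remove an ingredient, and unequal survival can resemble unequal activity. Your wells correspond to the card, and your peptides to its dwindling NAD+, though the chemistry differs. Blood proteases probably clear short peptides early, so cross-reactive cells could go unnoticed. Unlike someone storing an extract, you can't inactivate everything first.

I wouldn't claim specificity, because pools can give false negatives in week-long whole blood. Obtain both antigens as recombinant proteins, made alike, and use 5 µg/mL with endotoxin below about 0.1 EU/mL. Alternatively, compare both as peptides overnight. Experience elsewhere is mixed, so check by running the tuberculosis antigen in both forms at both durations, in patients and unexposed donors. If its own peptides work only overnight, silence from the relative's pool at day seven tells you nothing about specificity.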